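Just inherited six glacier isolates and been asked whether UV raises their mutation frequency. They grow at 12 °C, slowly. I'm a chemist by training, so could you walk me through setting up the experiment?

Compare rifampicin-resistant mutants per living cell with and without UV, piloting one isolate first. Ask a microbiologist to demonstrate sterile plating, and check that 50 to 100 µg/mL rifampicin stops growth (otherwise try streptomycin).

Expose thin layers of cells in chilled saline, lids off, to 254 nm light at 0, 2, 5, 10, 30, 100 and 300 J/m², shielding your eyes and skin, and measure survival. Too much UV can hide a response, probably by killing would-be mutants, so choose three doses per isolate, from barely killing to roughly 10% survival.

Then split five independent cultures into untreated and irradiated portions. Regrow in broth for three or four doublings so resistance develops, in darkness because light reverses the damage. Plate about a billion cells on rifampicin and tenfold dilutions on plain agar, then divide resistant by total counts, correcting for dilution. Report dose and survival too, and go lower before trusting a negative if every dose killed heavily.

Keep everything at 12 °C or below, and allow two months.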